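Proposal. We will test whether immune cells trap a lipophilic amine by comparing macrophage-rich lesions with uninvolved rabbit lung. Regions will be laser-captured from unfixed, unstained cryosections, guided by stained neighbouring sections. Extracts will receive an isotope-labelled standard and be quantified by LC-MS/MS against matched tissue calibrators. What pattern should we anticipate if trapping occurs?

Review. The familiar objection, that staining washes drug out, doesn't apply because you stain only the guide sections. My concern is that the standard first meets the analyte in the extract. It can vouch for nothing earlier, so when specimens differ in composition, a difference in what they surrender is indistinguishable from a difference in what they contain.

Your regions are chosen precisely because their composition differs. Evidence from a single compound suggests that lesion-to-lung ratios can come out roughly fourfold low, with degradation and incomplete extraction as unproven explanations. Real threefold enrichment could then look like slight depletion, and you would reject a correct hypothesis.

Please make no prediction about raw values, since laser capture can shortchange each tissue differently without disturbing the calibration. Add conventional homogenates of lung and closely trimmed lesions from the same rabbits. Obtain a separate recovery factor for each tissue by dividing captured by homogenate concentrations, and rescale the captured values accordingly. Then state your prediction as a corrected lesion-to-lung ratio above one, with an interval that includes the error in both factors.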